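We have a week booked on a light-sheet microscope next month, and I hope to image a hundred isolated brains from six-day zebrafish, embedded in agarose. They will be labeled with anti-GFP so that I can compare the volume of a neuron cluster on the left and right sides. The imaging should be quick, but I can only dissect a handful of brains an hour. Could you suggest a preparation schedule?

Spend the first week testing a batch preparation, since larvae this age can drop their brains without dissection. Leave roughly ten anesthetized spares in 2% trichloroacetic acid in PBS-Triton for several hours. Rinse, give them 10–20 minutes in collagenase (1 mg/mL in PBS), rinse as they start disintegrating, and swirl lightly. Note how many brains emerge undamaged, then stain and image them with a few siblings dissected after your usual fixation. If yield, shape and signal suffice, prepare the hundred together. If only the dissected clusters are measurable, start daily dissections.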